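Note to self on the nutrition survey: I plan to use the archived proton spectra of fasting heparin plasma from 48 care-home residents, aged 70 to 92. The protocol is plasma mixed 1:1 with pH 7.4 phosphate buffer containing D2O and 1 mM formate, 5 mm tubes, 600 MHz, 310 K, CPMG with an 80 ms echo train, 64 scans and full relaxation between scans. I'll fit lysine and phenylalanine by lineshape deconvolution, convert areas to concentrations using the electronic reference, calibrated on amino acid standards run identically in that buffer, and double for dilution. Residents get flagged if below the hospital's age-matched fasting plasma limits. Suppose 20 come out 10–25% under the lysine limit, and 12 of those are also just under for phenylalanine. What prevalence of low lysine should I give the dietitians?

The tempting figure is 20 out of 48, or 42%, so let's see whether our concentrations mean the same thing as the hospital's. The limits match for age and fasting, we have corrected for dilution, and full relaxation rules out saturation. The electronic reference also avoids the problem of an internal standard sticking to protein. Lysine sits in a crowded region, but deconvolution addresses that, and overlap there would not explain low phenylalanine in the aromatic region.

What about the calibration? Our standards were in buffer, whereas our samples still contain protein. An 80 ms CPMG train suppresses protein by removing rapidly relaxing signals, so it also attenuates small molecules that spend time bound to protein. Phenylalanine associates with albumin, and positively charged lysine can interact with plasma proteins too. Running protein-free standards identically cannot correct for that, and neither can waiting longer between scans. Hospital amino acid methods normally precipitate the protein first, releasing reversibly bound material. We therefore risk comparing the NMR-visible portion with a limit set for the whole pool.

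Could that matter enough? Someone exactly at the limit would read 10 to 25% low if we recovered 75 to 90% of the signal, and we have not measured recovery. The 12 low phenylalanine results fit a shared signal loss, but they also fit poor protein intake, so they cannot decide it. Nor can formate, whose behaviour tells us little about lysine's.

We should give the dietitians no prevalence yet. I am confident that 42% is unsupported, although some residents may truly be low. We should send retained plasma, or fresh fasting samples if none remains, from all 48 through the hospital's own amino acid assay and report the prevalence from that.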